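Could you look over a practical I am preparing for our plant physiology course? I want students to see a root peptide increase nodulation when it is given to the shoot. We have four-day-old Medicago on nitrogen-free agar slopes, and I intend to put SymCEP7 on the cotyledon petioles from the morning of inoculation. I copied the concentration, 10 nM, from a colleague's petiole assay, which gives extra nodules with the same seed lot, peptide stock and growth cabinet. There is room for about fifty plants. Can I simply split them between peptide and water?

Yes, two groups will do. Borrowing a concentration causes trouble when it comes from root application, because the 1 µM that helps through roots gives fewer and later nodules on petioles. Your concentration already comes from petiole treatment of the same material under the same conditions, so you have no need for a new dose series.

Assign about 24 plants to each treatment, spread over several plates, and randomize the plate positions. Keep the shoots off the agar. Apply 10 µl of either 10 nM peptide or water to the petioles just before inoculating, then restore the drops to that volume daily for five days. Show the students how to avoid runoff, and prepare the working dilution yourself so that everyone uses the same solution.

Code the plates so that scoring is blind. Have the class count once as nodules emerge and again on day 14, which is the main endpoint. Compare the groups with plate accounted for, and report the difference with its confidence interval. Since you are replicating established conditions, a one-sided test for more nodules is reasonable if you choose it beforehand.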